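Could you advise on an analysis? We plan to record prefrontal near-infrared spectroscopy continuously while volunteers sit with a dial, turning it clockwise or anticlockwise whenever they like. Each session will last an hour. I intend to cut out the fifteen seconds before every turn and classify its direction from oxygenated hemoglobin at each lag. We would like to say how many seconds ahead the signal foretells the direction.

Your earliest significant lag could pass for a forecast when nothing is being forecast. Even a slow random walk with unpredictable choices decodes well ahead of actions once trials are lined up on them. The classes must differ at the action, and that difference reaches back as far as the walk remembers. Nobody has settled how much this matters in brain signals, so test yours directly.

Keep the uncut recordings. Place a window every two seconds, using only earlier samples, including when filtering. Label each with the direction of the next turn, however distant. Train on some continuous blocks and score on others. Above all, never pick or bin windows by time remaining until the turn, because that brings the alignment back. Compare the score with a no-signal baseline, such as always guessing the commoner training direction, and with your planned curve.

If the regular windows beat that baseline, say the signal predicts direction. If only the turn-locked analysis succeeds, report that it classifies turns and attach no decision time to its onset.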